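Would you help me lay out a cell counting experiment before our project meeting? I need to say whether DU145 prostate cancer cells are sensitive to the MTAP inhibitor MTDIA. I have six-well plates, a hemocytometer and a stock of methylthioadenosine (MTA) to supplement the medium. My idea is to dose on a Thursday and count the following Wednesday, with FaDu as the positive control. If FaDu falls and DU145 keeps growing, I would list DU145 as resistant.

Allow 12 days of treatment. With added MTA, DU145 and other prostate lines look resistant to MTDIA at four to six days, yet respond at nanomolar doses by day 12. Expect the IC50 to fall more than a thousandfold between days 4 and 12. FaDu responds within six days, so your Wednesday count would give you a convincing control beside a misleading negative. That control vouches for the drug but cannot set the exposure for DU145.

1. Seed 125,000 cells per well in triplicate, in 2 mL RPMI with 10% fetal bovine serum and 1% penicillin-streptomycin.

2. After 24 hours, add vehicle or MTDIA from 1 nM to 1 mM. Run the series with and without 20 µM MTA, including wells that get MTA alone. Without the supplement, expect these cultures to stay insensitive even on day 12.

3. Change the medium and replenish the compounds every 48 hours.

4. Every 96 hours, trypsinize, count about 2% of the cells by trypan blue exclusion, and replate the remainder into a larger vessel.

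5. For days 4, 8 and 12, express the supplemented counts as percentages of MTA alone, and the unsupplemented counts as percentages of vehicle. Read the absolute IC50 where each curve crosses 50%, and quote it with its day and MTA concentration.

Keep going if day 8 looks unpromising, because that count can still miss a sensitive line. Do not use an MTAP blot to pick an earlier finish, either. The protein rises early in treated prostate cells and might compensate for the drug, but slower division or larger polyamine reserves could also account for the lag. The longer exposure works in each case.

Schedule your final count for the Tuesday 12 days after dosing, and classify DU145 from that day's curve with 20 µM MTA.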